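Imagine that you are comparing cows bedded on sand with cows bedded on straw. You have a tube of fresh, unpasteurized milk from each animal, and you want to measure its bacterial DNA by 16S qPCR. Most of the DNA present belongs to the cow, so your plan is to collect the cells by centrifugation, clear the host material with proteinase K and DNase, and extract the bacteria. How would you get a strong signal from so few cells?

A dairy chemist would notice at once that those tubes are full of casein. Spin them untreated and it comes down with your bacteria as a clot, where it probably gets in the way of proteinase K.

Now, EDTA binds the calcium that holds casein micelles together, so you might propose a quick soak of the pellet. Your arithmetic may even show plenty of chelator. Nevertheless, expect Ct values up to about two cycles later than if you had treated the milk itself. The signal ratio is (1 + E)^ΔCt, where E is amplification efficiency. With E near one, two cycles cost you three quarters of your signal.

So the EDTA goes in first. For 45 mL of milk, use 3 mL of 0.5 M stock at pH 8.0 plus 2 mL TE. Only then spin, for 20 minutes at 13,000 × g and 4 °C. Treat both bedding groups identically.

This rests on little evidence, and we cannot yet say whether recovery or amplification improves. Split one milk into replicates and try both ways.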